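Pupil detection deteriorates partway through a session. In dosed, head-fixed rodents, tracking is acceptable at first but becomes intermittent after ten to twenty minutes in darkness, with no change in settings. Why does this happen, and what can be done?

Most likely the pupil is growing too large to track. Darkness dilates it, and ten to twenty minutes fits an injected drug taking effect, particularly one with antimuscarinic or sympathomimetic activity. Once the edge slips behind the lids, the fit comes and goes. Corneal drying is the next candidate, followed by lid droop from sedation.

To tell them apart, watch the raw video at the first dropouts and plot pupil diameter against time. A large, clipped pupil that recovers with the lights on means dilation, although antimuscarinics can block that recovery. A dull or fragmented reflection that improves after a saline drop means drying. A narrowing lid opening that widens after a gentle noise means drowsiness. A vehicle session will show how much the drug contributes.

For dilation, apply a small drop of 1 percent pilocarpine about 15 minutes before recording and wick away the excess. Physostigmine drops are a common alternative, but use an approved dilute preparation, since systemic absorption matters in small animals. Treat controls identically. Neither works well alone against an antimuscarinic, which blocks the receptors they depend on. In mice given scopolamine, try adding brimonidine 0.2 percent/timolol 0.5 percent drops to the pilocarpine in every group, to weaken the adrenergic dilator as well. Pilot this first, checking pupil size and watching for sedation. If the pupil stays large, widen the pupil size limits and fit an ellipse to the visible edges only. Dim background light also helps if you do not need true darkness.

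For drying, apply thin artificial tears between blocks and shield the face from drafts. Avoid ointment during tracking because it distorts the reflection. For drowsiness, keep the animal warm, use shorter blocks with a brief sound between them, and consider a lower dose. If the animals are anesthetized, also look for reversible lens clouding, especially with ketamine and xylazine, which warmth and moist eyes help to limit.

If dropouts persist, run the essential trials first and save the video for offline tracking with DeepLabCut or similar. Calibrate at a pupil size close to the one you record at, because the apparent center shifts with diameter.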